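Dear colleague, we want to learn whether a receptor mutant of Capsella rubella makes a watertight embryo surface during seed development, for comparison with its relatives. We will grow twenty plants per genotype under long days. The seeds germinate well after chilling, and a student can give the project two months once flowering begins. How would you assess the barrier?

Start by deciding what material to test, because you want to credit a property to a stage that the plant soon leaves behind. If you sample after it has moved on, damage from the next stage gets charged to the previous one. With germinated Capsella, a leak acquired during seedling growth might persuade you that the receptor is needed to seal the embryo. Arabidopsis gives grounds for caution: etiolated mutant seedlings can be permeable despite normal embryo staining, possibly owing to their rapid extension. I can't say that Capsella does the same.

Have the student stain embryos taken straight from the fruits, fully expanded but immature. The first job is a wild-type developmental series from tagged flowers. In Arabidopsis, the surface only starts resisting dye at about mid torpedo, and your species needs its own calibration. Begin with a one-minute dip in 0.05% toluidine blue and 0.4% Tween 20, followed by five water rinses, and look for an age at which uninjured wild type stays pale. Compare mutants at that same stage, and stain some seedlings too. Dye entry at both stages would support an embryonic defect in excluding this dye, whereas entry into seedlings alone would suggest later failure.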